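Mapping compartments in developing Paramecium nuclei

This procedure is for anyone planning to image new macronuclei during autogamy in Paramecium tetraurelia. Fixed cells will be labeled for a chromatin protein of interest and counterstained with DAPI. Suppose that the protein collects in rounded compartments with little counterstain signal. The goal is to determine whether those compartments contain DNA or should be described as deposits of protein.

1. Define the compartments by the protein marker, and leave their DNA status open. In wild-type Tetrahymena thermophila at 14–16 hours of conjugation, Pdd1p-marked heterochromatin bodies stain weakly with DAPI despite containing DNA, and stain intensely with an anti-DNA antibody. That mismatch is not established in Paramecium, but it shows why dimness alone cannot settle the question.

2. Start by adding an anti-DNA antibody. This is the most informative addition, because it detects DNA by a different means. Choose secondary antibodies that distinguish it from the protein marker, and image both alongside DAPI in the same optical sections. Do not simply substitute Hoechst or propidium iodide, since the cause of the weak staining in Tetrahymena is unsettled and neither dye can be assumed to avoid it.

3. Process two controls in parallel. Digest one slide with DNase to test that the signal requires DNA, and withhold the anti-DNA antibody from another to reveal background from the detection reagents. The signal should disappear in each. If it survives, find the cause before interpreting the experiment.

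4. If you have a candidate sequence, look for it by fluorescence in situ hybridization. Tlr1 serves this purpose in Tetrahymena, but you will need a Paramecium probe. Overlap with the marker supports the presence of that sequence, without establishing total DNA content or excision.

5. Subtract background and express each label's intensity relative to the adjacent nucleoplasm. Call the result relative staining. An antibody might respond disproportionately to cut or exposed DNA, so brightness does not establish concentration.

6. Make the call from the controlled slides. If the antibody stains the surrounding chromatin but leaves the compartments blank, report that neither label detected DNA there. If it gives a DNase-sensitive signal inside them, describe them as DNA-containing compartments that stain poorly with DAPI.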